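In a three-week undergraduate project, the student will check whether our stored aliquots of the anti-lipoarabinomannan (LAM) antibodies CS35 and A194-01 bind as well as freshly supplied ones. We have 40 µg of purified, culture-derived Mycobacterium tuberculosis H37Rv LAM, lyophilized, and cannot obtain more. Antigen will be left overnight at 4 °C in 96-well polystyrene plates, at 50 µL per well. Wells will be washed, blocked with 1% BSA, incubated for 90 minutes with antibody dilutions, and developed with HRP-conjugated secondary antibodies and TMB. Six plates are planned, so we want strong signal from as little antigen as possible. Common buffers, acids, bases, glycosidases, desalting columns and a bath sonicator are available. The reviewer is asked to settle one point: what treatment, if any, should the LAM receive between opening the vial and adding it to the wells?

Six full plates at 50 µL per well need 28.8 mL, so your 40 µg allows at most about 1.4 µg/mL. That is within the usual coating range for LAM, but leaves little room for losses. Any treatment would have to improve either how much sticks or how well the antibodies see it.

LAM is mostly hydrophilic carbohydrate with a small acylated phosphatidylinositol anchor. The fatty acids make it cluster in water, so mild base is tempting, since removing them would disperse the molecules. But those same fatty acids provide its main grip on polystyrene. Deacylated LAM could remain antigenic in solution and yet wash out of your wells. Native LAM already disperses readily in water, so at coating concentrations there is little solubility to gain and much adhesion to lose.

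Would trimming the sugars expose more epitope? Both antibodies recognize the arabinan termini, and acid readily cleaves arabinofuranose linkages, so it risks destroying what you want to measure. Mannosidase could remove caps, but both antibodies already bind native H37Rv LAM. An uncertain gain would not repay the handling losses, and leftover enzyme would compete for the plastic.

The physical treatments have less at stake, but also little to offer. Sonication can loosen aggregates, though a readily soluble preparation should not need it. Desalting would help if there were a substantial contaminant, but this material is purified and will be heavily diluted, so a column would mainly be a place to lose it. Stored and fresh antibodies will also face the same coating, so the comparison needs only a reproducible signal across their dilution curves.

I am confident that the LAM should receive no chemical or enzymatic treatment. Dissolve it in water in the original vial, mix thoroughly, dilute it in PBS and coat overnight as planned. Before committing the six plates, spend about 1 µg on a short coating titration with the fresh antibodies, and use the lowest concentration that gives a strong signal with both.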